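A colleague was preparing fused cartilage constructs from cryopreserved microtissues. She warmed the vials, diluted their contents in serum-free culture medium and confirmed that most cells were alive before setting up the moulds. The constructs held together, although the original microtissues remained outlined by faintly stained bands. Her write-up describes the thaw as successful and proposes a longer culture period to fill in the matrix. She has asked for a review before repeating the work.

Longer culture is an unreliable remedy. Direct dilution can kill surface cells, possibly through oncotic shock, leaving persistent glycosaminoglycan-poor joints while the living interiors keep overall viability high.

She should thaw another batch and keep protein high until the DMSO is washed out. Using warm solutions, she should rinse each 1 mL vial's contents in 10 mL of DMSO-free medium with 90% serum, soak for five minutes each in 50% and 10% serum, and finish serum-free. Support for this is preliminary, so she should image where cells die under both procedures.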